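Recording the faint sounds that an ear emits is meant to tell us how its outer hair cells are doing. Yet an old mouse can produce almost youthful low-frequency emissions with most of the corresponding cells gone. The reason is unsettled. Perhaps the survivors are enough, or perhaps distant cells help.

Now take platelets spreading on glass. Inhibit their myosin motors until pulling force is roughly halved, and they keep their usual outline and aligned actin fibres. Building that appearance probably takes very little motor activity.

In both cases, the thing we observe can be sustained by a badly depleted system, so we underestimate the loss. Keep that in mind as we move to the patch rig.

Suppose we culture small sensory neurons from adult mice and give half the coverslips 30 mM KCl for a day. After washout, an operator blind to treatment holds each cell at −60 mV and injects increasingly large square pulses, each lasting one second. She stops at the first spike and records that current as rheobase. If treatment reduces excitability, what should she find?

You want to say a higher rheobase. But how much does one spike ask of a neuron? A square pulse probably reaches threshold before many sodium channels can inactivate, so a diminished supply still does the job. That spike is our youthful emission, our well-spread platelet. Expect little difference, and a temptation to call the treatment ineffective.

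Counting hair cells or measuring force requires another technique. We need only another waveform. A slow ramp lets sodium channels inactivate, which is probably why ramp rheobase rises after this treatment when step rheobase mostly doesn't. So give every cell both shapes. Use one-second ramps, increasing the peak in 10 pA increments up to 1 nA. A cell that fires only to steps is a result: keep it, with ramp rheobase marked as beyond the ceiling. Then carry the steps on to four times rheobase, and expect more treated cells to fire once and fall silent.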